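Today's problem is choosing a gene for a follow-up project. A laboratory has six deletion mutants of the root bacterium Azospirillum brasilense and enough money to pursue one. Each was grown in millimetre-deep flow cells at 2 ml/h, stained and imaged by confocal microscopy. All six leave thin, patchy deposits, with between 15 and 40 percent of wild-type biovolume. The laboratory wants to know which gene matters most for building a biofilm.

Flush fresh channels at a higher flow before you rank anything. Such slow feeding leaves unattached cells lying on the glass, where they count as biofilm, so your worst coloniser could land in the middle of the list. Use spare wild-type channels to find a rate and duration that clear drifting cells without tearing established structures. Give every strain exactly that treatment, viewing the same fields before and after. Then stain with SYTO 9 and propidium iodide. Choose your gene from the biomass that stays attached and appears alive.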